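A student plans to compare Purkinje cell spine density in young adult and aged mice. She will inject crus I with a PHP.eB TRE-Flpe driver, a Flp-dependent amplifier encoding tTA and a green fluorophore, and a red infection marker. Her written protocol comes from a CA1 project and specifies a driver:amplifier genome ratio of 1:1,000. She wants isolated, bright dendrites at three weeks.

Will her ratio suit these cells? Probably not. Leaky Flpe triggers feedback less readily in Purkinje cells, which need about thirty times more driver than her protocol supplies.

What should she try? She should pilot 1:10, 1:30 and 1:100 in replicate, counting green cells among red ones, because the 1:30 starting value has only slender support.

If labelling is crowded, can she dilute everything? That risks losing the signal, since activation depends nonlinearly on genomes per cell. She should reduce only the driver, leaving amplifier at about 60% by volume.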